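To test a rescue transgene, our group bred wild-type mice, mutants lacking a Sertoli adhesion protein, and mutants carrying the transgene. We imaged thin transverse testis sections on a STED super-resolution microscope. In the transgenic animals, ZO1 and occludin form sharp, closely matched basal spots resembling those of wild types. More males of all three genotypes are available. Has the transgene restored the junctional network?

Work out what reaches the microscope. Imagine unrolling a tubule wall into a flat sheet. Sertoli junctions draw a net across it, and a transverse section samples one narrow strip. Lines crossing that strip become spots, while lines running briefly within it become arcs.

Now erase stretches of the net, leaving both proteins in the surviving pieces. The strip still contains basal spots and arcs with matching labels. STED sharpens them but cannot recover connections outside the slice. A failed rescue can therefore resemble a successful one.

Since the connections lie within the sheet, the measurement must show that sheet face-on.

1. Keep the sheet whole by decapsulating fresh testes and teasing out tubules in PBS, handling all genotypes together.
2. Clear interstitial cells with 1 mg/ml collagenase for 5 minutes at room temperature. Wash, fix for 5 hours at 4°C in PBS containing 1% paraformaldehyde and 2 mM CaCl₂, and wash again.
3. Give the tubules 25 minutes in PBS with 0.25% Triton X-100 and 0.05% Tween 20. Wash, then block for 1–2 hours in PBS containing 5% BSA, 10% fetal bovine serum and 0.1% Tween 20.
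4. Label ZO1 and the Sertoli nuclear marker WT1 overnight at 4°C. Wash, incubate with secondaries for 1–2 hours, wash and mount.
5. Record confocal stacks through the nearer junctional layer and project the maximum intensity. Omit the far wall, because two superimposed broken nets can look connected.
6. Follow cell borders in several regions per mouse to allow for stage differences.

Rescue is supported if transgenic tubules show connected outlines where untreated mutants show fragments. Wild types must be connected, or preparation damage is suspect. You can score each mouse as cells with unbroken outlines divided by cells examined, but this score is unvalidated, so check its spread among controls. Mild defects may escape detection, germ cell loss may affect the pattern, and continuity does not prove sealing.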